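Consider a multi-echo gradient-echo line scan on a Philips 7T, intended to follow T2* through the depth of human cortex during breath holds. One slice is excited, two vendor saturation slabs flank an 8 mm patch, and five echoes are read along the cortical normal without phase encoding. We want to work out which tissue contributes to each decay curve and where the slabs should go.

Measure the profile across the line before choosing the gap. The reason follows from the signal equation.

Let x be depth, y the position across the line, M the unsaturated signal and f the fraction surviving saturation. Each echo gives

S(x, TE) = ∫ M(x, y, TE) f(y) dy.

The planning display implies that f is one inside the gap and zero elsewhere. In human imaging at 7T, vendor slabs leave a wider profile, by an amount that depends on the set-up, probably because their edges are gradual. All that extra tissue enters the integral, and further echoes cannot locate it, since none encodes y.

Restoring phase encoding recovers y. An image with saturation gives Mf, and one without gives M, so their ratio estimates f. Average ten central profiles and obtain the full width at half maximum, the leakage beyond it and f(0).

Closing the gap lowers both the width and f(0), so the two must be judged together. Start at +8 mm and step down until the measured width is about 8 mm. A Philips set-up can reach this with a positive gap, so expect to stop before overlap, and use that setting for all five echoes.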